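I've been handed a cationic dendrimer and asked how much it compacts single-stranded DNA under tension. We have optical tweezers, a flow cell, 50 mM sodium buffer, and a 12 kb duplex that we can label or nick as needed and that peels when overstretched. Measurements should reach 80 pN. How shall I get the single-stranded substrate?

Simply peeling the duplex would leave two filaments in the tether, only one of them working. Glue a resting filament to a working one and they can split the force, so the pair recoils.

A dendrimer with many charges could plausibly glue the loose complement to the taut strand, and I'd overestimate compaction. That is the probable explanation for excess shortening with one protein, though for dendrimers I can only suspect it.

The stakes are calculable: ssDNA is about 0.05 nm/nt shorter at 40 pN than at 80, so load sharing could supply 600 nm here. I'll therefore put both bead labels on one strand, nick the other near each end, and overstretch to release the intervening piece in dendrimer-free buffer. Once the bare tether fits the ssDNA polymer model, I'll add dendrimer and measure from 80 down to 10 pN.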